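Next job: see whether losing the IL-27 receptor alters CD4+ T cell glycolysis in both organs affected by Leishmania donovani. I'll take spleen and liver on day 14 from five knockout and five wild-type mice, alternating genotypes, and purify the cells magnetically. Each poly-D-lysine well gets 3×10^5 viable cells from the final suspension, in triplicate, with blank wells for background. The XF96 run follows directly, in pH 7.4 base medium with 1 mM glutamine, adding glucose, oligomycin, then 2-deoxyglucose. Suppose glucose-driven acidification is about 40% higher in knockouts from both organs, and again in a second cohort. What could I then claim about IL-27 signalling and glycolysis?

Extracellular flux assays were developed largely on adherent, fairly uniform cultured cells, and they rely on comparable numbers of live cells staying beneath the sensor. Fresh T cells are small and non-adherent, but poly-D-lysine supplies attachment and 3×10^5 cells is a suitable load. Unequal survival during isolation could distort the comparison, yet counting viable cells in the final suspension corrects for those losses. Roughly 30% of wild-type cells would have to die or detach selectively after counting to create this difference. That is unlikely in an immediate run with alternating genotypes, across two organs and two cohorts.

The method also assumes that acidification mainly reflects lactate export, although respiratory carbon dioxide contributes. Activated T cells are strongly glycolytic, and a glucose-triggered rise that is reversed by 2-deoxyglucose, without a large matching rise in oxygen consumption, would make that alternative minor.

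Uniformity is the property these cells have least. Liver CD4+ preparations can include NKT cells, although agreement with spleen argues against a liver-specific contaminant. Knockouts may also hold more activated effectors in both organs. That would be a real route to higher population glycolysis, but it limits claims about mechanism.

The supported claim is that IL-27 receptor signalling restrains glycolysis in the splenic and hepatic CD4+ T cell populations at day 14 of infection, with receptor loss raising the ex vivo rate per viable cell by about 40%. Showing that this is a direct, cell-intrinsic effect would require matched subsets from mixed chimeras or a T cell-specific deletion.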